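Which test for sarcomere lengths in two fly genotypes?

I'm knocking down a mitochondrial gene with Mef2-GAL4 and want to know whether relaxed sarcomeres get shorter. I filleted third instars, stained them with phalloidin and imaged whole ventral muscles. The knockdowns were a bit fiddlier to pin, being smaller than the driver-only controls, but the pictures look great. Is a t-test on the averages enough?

Your knockdowns are smaller, and that alone can give them shorter sarcomeres, even within the third instar. A plain t-test would credit that to the gene.

Stick to one consistently pinned muscle, say VL3, and measure each fibre between its attachments. Choose a length window that both genotypes cover, perhaps 400–500 µm, before testing. Average the fibres inside it per larva, check that fibre lengths now agree, and run your test, reporting exclusions. Findings on this size effect vary between labs, so first plot sarcomere against fibre length within each genotype.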